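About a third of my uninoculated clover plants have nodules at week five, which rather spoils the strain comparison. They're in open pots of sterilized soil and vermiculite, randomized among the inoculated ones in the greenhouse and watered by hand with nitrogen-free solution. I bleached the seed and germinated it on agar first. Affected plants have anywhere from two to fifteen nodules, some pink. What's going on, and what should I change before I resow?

Most likely, rhizobia are moving from the inoculated pots by splash, drainage or handling. It takes very few cells to nodulate clover, and patchy nodulation in open, intermingled pots fits that well. Next come survivors in the soil, then contaminated solution or watering equipment. Seed carryover is unlikely after bleaching if the germination plates were clean.

Before discarding the plants, isolate from about ten surface-sterilized control nodules and compare them with your strains by BOX-PCR or existing resistance markers, since 16S usually won't separate them. A match points to cross-contamination, while unfamiliar types suggest the soil or greenhouse. For a quicker clue, check whether affected pots shared trays or drainage.

For the resow, I'd make these changes:

- Cover the surface with about 2 cm of dry sterile gravel or waxed sand, and water through a capped tube in each pot to prevent splash.
- Give each pot its own saucer and leave 20 to 30 cm between pots. Keep them randomized, because controls on a separate bench would hide spread between treatments.
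- Plant and cover the controls first, inoculate away from the bench, and change gloves between strains.
- Autoclave the nutrient solution and dispense from a separate sterile bottle for each treatment.
- Autoclave the moist mix in shallow bags for an hour at 121°C, twice, a day or two apart, and use new or sterilized pots.

Include at least six uninoculated pots, plus a few enclosed ones with the same mix, and add spares to inspect at three weeks. Nodules only in the open controls mean rhizobia are still getting in, while nodules in both implicate the starting materials. If it persists, use Leonard jars or plugged agar tubes, which suit clover well.

Treat the current ranking as provisional even if you drop the nodulated controls, because the inoculated pots may have exchanged strains too. Typing a few nodules from each treatment will show whether the mixing was extensive.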